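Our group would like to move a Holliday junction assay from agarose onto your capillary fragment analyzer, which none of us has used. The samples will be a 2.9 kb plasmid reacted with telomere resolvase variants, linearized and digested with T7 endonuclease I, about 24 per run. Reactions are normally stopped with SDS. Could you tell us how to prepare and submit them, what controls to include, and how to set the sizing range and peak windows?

Submit purified DNA in low-salt buffer for a nondenaturing dsDNA run, since SDS and salt disrupt injection. Start with a few samples already checked on agarose, because branched DNA may migrate unpredictably in capillaries.

- After the SDS stop, treat with proteinase K (0.2 mg/mL, 30 minutes, 37 °C) to remove covalently bound resolvase, then purify.
- Linearize, digest with T7 endonuclease I and stop with EDTA. Avoid heat inactivation, which encourages junction loss.
- Clean up with 1.8 volumes of SPRI beads and elute in 10 mM Tris, 0.1 mM EDTA.
- Supply about 10 µL at 1 to 5 ng/µL, measured fluorometrically, in a sealed plate with a sample map and expected sizes. Final dilution depends on the kit.

Include no-resolvase, wild-type and inactive-variant controls, each with and without nuclease, plus a known junction substrate, ladder and blank.

Choose a range of roughly 100 to 6,000 bp, or wider to follow uncut junctions, which contain 5.8 kb if two plasmids are joined and could overlap the upper marker. If a and b are the distances from the site's centre to the linearized ends, start with windows of ±10% around a, b, 2a, 2b and 2.9 kb, tightening after the pilot. With hyperactive TelA variants, single arms (a and b) can dominate over the textbook two-arm products, apparently because the nuclease cuts all four strands. Keep those windows even if your site has an asymmetric centre, and check the pattern for your variants in the pilot.

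Report each peak as a fraction of total sample signal. Normal hairpin products also have lengths a and b, so measure the increase over the matching sample without nuclease.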